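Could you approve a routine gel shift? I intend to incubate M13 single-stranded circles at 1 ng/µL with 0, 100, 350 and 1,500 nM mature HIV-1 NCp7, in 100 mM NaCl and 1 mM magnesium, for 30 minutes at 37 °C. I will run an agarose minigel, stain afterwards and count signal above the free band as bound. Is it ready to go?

Your scoring allows movement in only one direction, yet the substrate is a sprawling chain that can fold up. Cross-bridging can reduce such a chain's bulk so much that it gains speed despite carrying protein. You would probably call the 350 nM lane unbound and the 1,500 nM lane bound, making binding seem much weaker than it is.

In fact, 350 nM is near saturation, where NCp7 compacts dilute circles in magnesium and sends them ahead of free DNA. The top dose favours aggregation, a distinct process that gives smears and bright wells. Concentrated reactions, linear DNA and reduced salt or magnesium also encourage it.

Keep your buffer, but add 200, 300, 400 and 600 nM points. Use a 25 cm, 1% gel in 0.5× TBE at 3 V/cm for 17–18 hours, and count the accelerated band as bound.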